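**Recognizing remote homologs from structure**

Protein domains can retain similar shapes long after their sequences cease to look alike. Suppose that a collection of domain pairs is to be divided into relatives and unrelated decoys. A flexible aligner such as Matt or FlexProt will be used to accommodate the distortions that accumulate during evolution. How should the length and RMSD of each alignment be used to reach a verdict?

Match flexibly, then measure rigidly. It seems reasonable to judge a pair after its fragments have been bent into place, but bending also forgives much of the mismatch between unrelated domains. For remote relatives such as those in SABmark, bent RMSD discriminates worse than rigid RMSD against both random and sequence-similar decoys. This remains true with Matt's penalized bends and with FlexProt restricted to four.

The essential step is to recompute the deviation. Take the aligner's list of N residue pairs without its fragment transformations. Using the unbent structures, find the single Kabsch superposition that best fits all the paired Cα atoms. If d is the distance between partners after this fit, then

RMSD = √(Σd²/N).

Next, combine fit and length as RMSD − mN, so that long, close matches score lowest. Among the choices of m and threshold that recover at least 90% of known homologs, adopt the one that removes the most random decoys. Confirm its performance on held-out superfamilies with realistic decoys, and classify new pairs with that fixed rule.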